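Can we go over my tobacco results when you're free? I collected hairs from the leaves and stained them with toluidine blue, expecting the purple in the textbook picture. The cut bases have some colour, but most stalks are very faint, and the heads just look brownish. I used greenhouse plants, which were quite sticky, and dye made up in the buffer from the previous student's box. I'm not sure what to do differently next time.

Your coloured cut bases suggest the dye works but can't cross the cuticle and sticky exudate. Textbook pictures usually show sections, where walls are exposed. The brownish heads are probably their own pigment and resin.

Next time, I'd try these in order:

- Rinse the hairs in 70% ethanol for 15 to 30 minutes, then water. Stain for 5 to 10 minutes alongside untreated hairs, rinse and mount in water.
- Include a thin petiole section. If it isn't purple, replace the inherited buffer and make 0.05% dye at about pH 4.4.
- If only cut ends stain even after ethanol, chop the hairs or section the leaf.

Keep an unstained sample to check the heads' natural colour. Ethanol strips secretions, so skip it if those are what you're studying.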